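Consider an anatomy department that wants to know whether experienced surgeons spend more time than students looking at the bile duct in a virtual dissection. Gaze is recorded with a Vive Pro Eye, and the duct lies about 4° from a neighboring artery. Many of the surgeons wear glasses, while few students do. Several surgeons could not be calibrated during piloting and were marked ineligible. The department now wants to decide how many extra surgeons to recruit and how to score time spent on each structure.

Both decisions must wait until the failed calibrations have been revisited. As this headset slides over glasses, the frames tend to press its lower rubber flaps against the headset lenses, covering the infrared illuminators. The wearer may still see perfectly. Recruiting replacements would therefore discard surgeons who are probably trackable. Invite them back and proceed as follows.

1. Warm the headset beforehand, since fog also disrupts tracking. No duration is established, so confirm that both sets of lenses stay clear when worn.
2. Fold the flaps down, away from the lenses, while easing the headset on. Check that the frames have not pushed them back. This is essential at every fitting.
3. Calibrate with the glasses on. After a failure, remove the headset, inspect for displaced flaps and fog, refit, and retry. If that fails, try the person's own contact lenses.
4. Present head-fixed targets spanning the positions and depths of the anatomy. Discard the first 0.5 seconds of each and analyze the next second.
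5. For each sample, calculate θ = arccos(g · t), where g and t are the unit gaze and eye-to-target vectors. The mean of θ gives accuracy, and its standard deviation gives precision.
6. Examine each eye separately, because combined gaze can conceal one bad eye. Count identical consecutive samples, which may represent lost tracking. Refit if the errors prevent distinguishing the structures.

Base recruitment on the failures that remain. Evidence for these remedies is informal, so measure the usable fraction yourself and divide the required sample size by it.

Then size the scoring regions from pilot data that include glasses wearers. Expect errors of roughly a degree, growing toward the periphery and with glasses, which occasionally produce errors larger than the gap between duct and artery. Enlarge the model if necessary. Otherwise, poorer tracking in surgeons could masquerade as an effect of expertise.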